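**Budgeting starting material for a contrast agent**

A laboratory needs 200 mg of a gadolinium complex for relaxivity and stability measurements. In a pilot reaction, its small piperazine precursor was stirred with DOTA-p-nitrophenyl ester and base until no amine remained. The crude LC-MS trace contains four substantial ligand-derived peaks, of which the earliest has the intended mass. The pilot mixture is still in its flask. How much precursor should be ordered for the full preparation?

Most chemists would isolate the peak of correct mass and scale the order from that yield. This can greatly overstate the precursor needed. The other peaks may be the desired conjugate with one, two or three p-nitrophenyl groups on the chelator, presumably esterifying its free acids. Heat converts them into product, whereas immediate chromatography sends them to waste. If they hold half the conjugate, the order will be twice as large as necessary. Finish the pilot before calculating anything.

1. Search for neutral masses M = amine + 386.18 + 121.02n, for n = 0 to 3. Doubly charged ions lie 60.5 apart, and the adducts should follow the product on C18. If there are no adducts, go to step 5.
2. Warm an aliquot if the precursor's stability is unknown. Ligands that decompose in warm base cannot be treated this way.
3. Stir the mixture at 70 °C for 3 hours. Do not concentrate or acidify it beforehand, since removal of base is expected to retard cleavage.
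4. Analyse a cooled sample for loss of adducts and growth of product. Free p-nitrophenol is a poor guide, as surplus reagent also releases it. Extend heating with hourly analyses if necessary, and stop if decomposition begins.
5. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. Freeze-dry fractions of at least 95% purity that contain neither adducts nor metal complexes.
6. Divide the moles of complex required by the fractional coupling yield and the expected fractional yield of gadolinium loading. This gives the moles of precursor to order, before any safety margin.

The heating conditions are serviceable but not optimised, and the benefit must be judged from the pilot's own traces. Adduct levels may differ between reagent batches, so repeat the mass search at full scale.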